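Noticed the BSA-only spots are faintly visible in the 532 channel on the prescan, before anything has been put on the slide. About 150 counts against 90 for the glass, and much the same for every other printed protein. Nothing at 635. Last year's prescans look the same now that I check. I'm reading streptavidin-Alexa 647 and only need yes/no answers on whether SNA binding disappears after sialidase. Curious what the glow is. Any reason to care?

There's no reason to care for this experiment. The glow is almost certainly ordinary autofluorescence from the printed material, perhaps with a little scatter from dried protein and buffer salts. Proteins commonly carry traces of oxidation products and other fluorescent impurities that show weakly under green excitation and much less under red. A similar level across all the proteins, and in last year's scans, fits that well.

You're reading Alexa 647 in the 635 channel, where the prescan is blank, so those extra 60 counts won't affect your calls. You don't need to subtract them or change the slides. They're even mildly useful for aligning the grid and confirming that a spot was printed, although they may fade with washing. You'd only need to revisit this if you wanted to measure very weak signals with a Cy3-type dye.

Carry on with the sialidase comparison, using a mock-treated well in the same buffer for the same time and scanning both at the same settings. If SNA binds there and disappears with the enzyme, you have your answer.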